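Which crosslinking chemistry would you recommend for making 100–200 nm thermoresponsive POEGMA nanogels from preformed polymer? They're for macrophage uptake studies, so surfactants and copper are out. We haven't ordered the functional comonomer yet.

I'd use acylhydrazone crosslinking, with a ketone-bearing POEGMA and adipic acid dihydrazide, only if you want acid-sensitive particles. For straightforward uptake studies, my choice is strain-promoted azide-alkyne cycloaddition. It runs in water without a catalyst, gives stable links, and leaves spare azides for attaching a dye.

Aim for 5 to 10 mol% azide. Azide monomers can undergo side reactions during hot polymerisation, so I'd order glycidyl methacrylate and open the epoxide afterwards with sodium azide. Remeasure the cloud point after modification.

Start with 1 mg/mL polymer in water, heat rapidly to 15 to 20 °C above the cloud point, and check the size by DLS. Add a short PEG bis-DBCO at about 0.5 DBCO groups per azide and hold for four hours or overnight. Lower concentration and faster heating generally give smaller particles. Confirm that they survive cooling, then label and dialyse.

If cost matters, thiol-acrylate addition is much cheaper, although you must install the acrylates after polymerisation and the links slowly hydrolyse. For that route, dissolve polymer, dithiol and triethylamine together in THF and drip into 70 °C water in a hood. Simply heating them in water can give particles that dissolve on cooling, possibly because the reagents stay outside. Pyridyl disulfide methacrylate is better if you want intracellular degradation.

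Measure the transition in culture medium, since collapsed particles may aggregate at 37 °C and distort uptake. Use endotoxin-free water throughout and test the final batch.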